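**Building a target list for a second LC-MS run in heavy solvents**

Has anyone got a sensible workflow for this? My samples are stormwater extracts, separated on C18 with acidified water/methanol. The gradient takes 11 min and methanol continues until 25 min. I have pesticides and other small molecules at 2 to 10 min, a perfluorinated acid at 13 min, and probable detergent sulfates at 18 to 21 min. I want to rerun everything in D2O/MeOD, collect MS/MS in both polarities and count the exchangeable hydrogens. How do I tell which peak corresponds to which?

**Best answer**

Your list needs two kinds of time window. Matching on nearly equal retention will handle most of the pesticides, but it can fail badly for anything surfactant-like after 11 min. With deuterated eluents, compounds with a polar head and a long apolar tail can jump forward out of the methanol hold by up to roughly 10 min. They tend to pile up as sharp peaks around the end of the gradient.

Start by marking each target's compound class and whether it belongs to the gradient or the hold. Use about ±0.4 min for the gradient group. **For the entire hold group, acquire and match from 9 min until after the normal time**, say to 23 min. Try 11 to 14 min first for the sulfates. The perfluorinated acid is less retained, so it may move less, and some late peaks won't move at all.

Then work out the masses. If n is the number of hydrogens on O, N or S, [M+D]⁺ is (n+1) × 1.00628 above your usual positive ion, and [M−D]⁻ is (n−1) × 1.00628 above your usual negative ion. Set isolation to about 1 m/z. Don't mistake carbon-13 for one deuterium, as it is only 0.0029 Da lighter. Use inclusion lists, because intensities typically drop by around half.

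Before trimming any windows, put a standard mix containing late surfactants through both solvent systems. Graph the deuterated times against the normal ones and set limits for each group separately. The big shift has been described for just one lab and column type, mostly with anionic surfactants, so verify it on yours.

To call two peaks the same compound, check accurate mass, related fragments and whether the homologues traveled consistently. A fragment can acquire deuterium in the collision cell even if its precursor has none.

If 18 to 21 min looks empty, resist making the run longer until you have extracted those masses from the earlier full scans.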